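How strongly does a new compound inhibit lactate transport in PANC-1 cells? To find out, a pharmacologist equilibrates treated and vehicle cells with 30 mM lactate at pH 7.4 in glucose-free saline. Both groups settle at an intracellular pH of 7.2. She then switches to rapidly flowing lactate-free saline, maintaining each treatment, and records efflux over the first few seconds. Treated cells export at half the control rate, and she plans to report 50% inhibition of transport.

Both groups start with the same imposed lactate load, and this determines what their rates mean. Transporters carry lactate with a proton, giving

J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out),

where P is permeability.

When cells make their own lactate for hours, the bracket can change. Lactate accumulates and may offset a lower P, while slight acidification by drug or medium can slow production. Sustained output must then be compared with measured P and intracellular pH (pHi). Compensation is an inconsistent finding that needs checking in each line: it occurs in pancreatic cancer cells, but breast cancer and osteosarcoma output can stay low, and lactate slows glycolysis in mouse T cells.

Here, the loading solution supplies the lactate. Equilibration gives

[lactate]in = 30 mM × 10^(7.2 − 7.4) ≈ 19 mM

in both groups. Their proton concentrations also match, and the fast flow makes the external term zero. The brackets therefore cancel:

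J(treated)/J(vehicle) = P(treated)/P(vehicle) = 0.5.

The ordinary rate comparison is valid. She should report 50% inhibition of transport at this concentration, as planned.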